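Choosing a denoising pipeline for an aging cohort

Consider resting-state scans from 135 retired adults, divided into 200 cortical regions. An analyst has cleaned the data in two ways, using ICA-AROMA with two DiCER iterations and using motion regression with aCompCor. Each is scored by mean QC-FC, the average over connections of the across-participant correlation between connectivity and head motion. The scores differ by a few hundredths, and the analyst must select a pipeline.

A gap this small can reverse when identical scans are reprocessed. ICA-AROMA is randomly initialized, its variation survives averaging over participants, and DiCER enlarges it. The proper unit of evaluation is therefore a set of roughly ten differently seeded repetitions. In each, recompute the decomposition and every later stage, including the DiCER regressors, through to QC-FC. Report the average score with its lowest and highest values. The deterministic aCompCor pipeline needs one execution. If its score lies between those extremes, state that the ranking varies from run to run.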